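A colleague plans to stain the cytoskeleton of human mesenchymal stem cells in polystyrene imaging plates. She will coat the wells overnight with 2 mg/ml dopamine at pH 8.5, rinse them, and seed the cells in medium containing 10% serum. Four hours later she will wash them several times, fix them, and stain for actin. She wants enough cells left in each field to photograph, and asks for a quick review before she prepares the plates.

The plan is sound. The coating she has chosen is a heavy one, and it would deserve a second look in an experiment lasting days. Used alone, such a layer strengthens the attachment of these cells while slowing their division, so an early lead in viability signal becomes a shortfall at 24–72 hours. Not every lab sees the same result, which is why people running longer cultures should check signal and cell number against bare plastic at early and late times. For those cultures, a lighter coating or a collagen top layer is the usual choice.

Her cells will be fixed at four hours. The surface only has to hold them through the washes, and the experiment ends well before slower division could leave her short of cells. Firmer attachment is exactly what she needs, and thinning the coating might sacrifice it. Neither a three-day viability series nor added collagen is called for.

She should coat overnight as written, wash and fix at four hours, and inspect the fields as she normally would.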